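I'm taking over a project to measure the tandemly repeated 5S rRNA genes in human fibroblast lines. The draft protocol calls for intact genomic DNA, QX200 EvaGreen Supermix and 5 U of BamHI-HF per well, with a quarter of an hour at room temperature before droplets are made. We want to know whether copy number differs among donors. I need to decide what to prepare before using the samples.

I need the repeats apart before they reach the droplets, and this draft won't achieve that. BamHI-HF leaves human DNA largely intact under those conditions. I'd probably be undercounting, with whole runs of repeats registering once. My own hunch is that some supermix ingredient suits this enzyme poorly at bench temperature.

ScaI-HF cuts in the same setup, but it is useful to me only if it cuts each repeat and avoids both amplicons. I'll check the sequence first. If it fits, I'll use 5.5 U per 22 µL. Otherwise I'll pick another candidate from the map.

Then I'll rehearse the reaction with about 140 ng of DNA in 22 µL of 1× supermix for 15 minutes at room temperature. On the gel, I'll flank it with untreated DNA and a digest in the enzyme's own buffer. That buffer digest alone would say nothing about my plate.

I'll hold the donor samples until a suitable enzyme gives a matching smear in the mix and passes a ddPCR run with blanks and a fresh standard.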